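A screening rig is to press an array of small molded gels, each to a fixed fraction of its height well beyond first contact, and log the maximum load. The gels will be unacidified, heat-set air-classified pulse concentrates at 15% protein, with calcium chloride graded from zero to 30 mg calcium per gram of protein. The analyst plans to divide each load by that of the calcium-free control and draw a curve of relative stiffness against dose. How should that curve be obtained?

A maximum load records how a gel behaves at large deformation, where voids concentrate stress, whereas the storage modulus, G′, describes it when barely deformed.

For specimens of equal size, write hardness as H = k × G′, where k is simply defined as their ratio. With subscript 0 marking the control,

H/H₀ = (k/k₀) × (G′/G′₀).

Relative load equals relative stiffness only if calcium leaves k unchanged. In unacidified, heat-set gels of air-classified pea, lentil and faba bean, that condition fails. Calcium chloride lowers H while G′ shows no clear change, so the planned curve would show a decline that the modulus does not. Adding more gels to the array cannot remove the unknown factor k/k₀.

G′ must therefore be measured separately. Set replicate portions of one batch at each dose, including zero. Measure G′ on a rheometer within the linear strain range at one frequency, such as 1 rad/s, and photograph a cut face at each dose. Plot H/H₀ as relative hardness, and draw the stiffness curve from G′/G′₀.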